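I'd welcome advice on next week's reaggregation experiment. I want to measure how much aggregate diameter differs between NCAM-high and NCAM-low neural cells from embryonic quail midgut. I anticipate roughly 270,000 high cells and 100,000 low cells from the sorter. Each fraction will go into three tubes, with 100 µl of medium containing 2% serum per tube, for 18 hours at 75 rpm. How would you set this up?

Most people would begin by splitting each fraction into thirds. That would put your high cells at 0.9 million cells/ml and your low cells near 0.33 million. Suspensions at 0.67–1.0 million form smaller aggregates in much larger numbers, so you would shrink the normally larger NCAM-high aggregates and could understate or miss the difference.

Count both fractions after sorting and dilute each to 0.3 million cells/ml. Three tubes of 30,000 cells take 90,000 per fraction, which your smaller yield should just cover. Modest counting errors will matter little, since diameter is nearly flat from 0.17 to 0.5 million.

Run all six tubes together at 75 rpm and stop them at 18 hours, as speed and time also influence size. Measure the compact, round aggregates and compare tube means.

It is unclear whether the shrinkage comes from clusters competing for free cells or from overtaxed medium, but dilution avoids it in both cases. Load 30,000 cells in every tube, and use the spare NCAM-high cells for something else.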